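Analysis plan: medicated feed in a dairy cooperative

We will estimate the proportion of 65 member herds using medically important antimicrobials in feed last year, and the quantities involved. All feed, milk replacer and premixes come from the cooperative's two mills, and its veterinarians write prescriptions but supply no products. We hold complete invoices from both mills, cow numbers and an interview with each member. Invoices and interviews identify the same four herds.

Count users directly from the two mills' invoices, with the interviews as confirmation. Agreement between these sources can mislead where veterinarians sell premixes themselves, because such purchases leave no mill invoice and may go unmentioned by producers. In that setting, the count remains a minimum until veterinary prescriptions and sales have been examined. Here the veterinarians supply nothing and every product passes through the mills, so the invoices cover the supply. We will report four of 65 herds, or about 6%, without collecting practice records.

For each medicated delivery, grams of active ingredient will equal kilograms of feed multiplied by the concentration in mg/kg, divided by 1000. Deliveries whose feeding period crosses either end of the year will be prorated. Totals will be divided by cow-years across all 65 herds.

Medically important drugs will be tabulated apart from ionophores, which would otherwise dominate. Within each group, we will compare invoiced and reported quantities using Lin's concordance coefficient and Bland–Altman plots. The report will note that purchased feed was not necessarily all consumed.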